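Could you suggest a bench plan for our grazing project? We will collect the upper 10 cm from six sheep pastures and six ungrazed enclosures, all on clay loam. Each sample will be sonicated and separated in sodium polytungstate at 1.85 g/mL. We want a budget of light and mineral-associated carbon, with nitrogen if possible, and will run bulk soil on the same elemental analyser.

The customary three rinses of the heavy fraction discard around a tenth of total soil organic carbon, anywhere from next to nothing to a fifth, depending on the soil.

Test your polytungstate powder for carbon and nitrogen, and clear salty samples with the analyser's operator. Draw off the liquid, then dry, weigh and homogenise without rinsing. The pool equals concentration times salt-inclusive mass, divided by initial dry soil mass.

This won't repair nitrogen, so verify its recovery separately even if the powder contains none. Build your carbon budget on the unrinsed fractions.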